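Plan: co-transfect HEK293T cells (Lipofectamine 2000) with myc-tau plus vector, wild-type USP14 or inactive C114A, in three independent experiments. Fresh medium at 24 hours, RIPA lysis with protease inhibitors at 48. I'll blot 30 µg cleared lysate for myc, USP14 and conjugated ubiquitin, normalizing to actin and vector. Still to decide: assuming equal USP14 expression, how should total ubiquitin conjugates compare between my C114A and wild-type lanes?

Blotting cleared lysate for total ubiquitin works best on abundant, soluble conjugates that survive extraction. Transfected HEK293T cells largely meet those conditions. USP14 removes ubiquitin from substrates at the proteasome, and excess C114A should displace the endogenous enzyme while still binding ubiquitin. This favours persistence of conjugates, whereas wild-type USP14 can continue removing chains.

One concern is that overexpressed tau could burden the proteasome, creating a difference that would not occur during normal turnover, or drag conjugates into the discarded pellet. Either would require substantial aggregation or proteasome overload. Unseeded tau generally remains soluble in these cells over 48 hours, and the smear comes mostly from numerous endogenous proteins. Tau is also present in every condition. It might alter the size of the difference, but is unlikely to create or reverse it.

The method also assumes that chains survive lysis, and standard protease inhibitors do not reliably stop deubiquitinases. Erasing the difference would require extensive loss of bulk conjugates, which is unlikely with prompt, cold processing. Adding 10–20 mM fresh N-ethylmaleimide is nevertheless a cheap way to preserve them.

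At equal USP14 expression, the C114A lanes should show more total ubiquitin conjugates than the wild-type lanes, most visibly as a stronger high-molecular-weight smear. Wild type should lie near vector or somewhat below it. The same region of each lane should be quantified at an unsaturated exposure, with the planned normalization. The increase would not by itself show that tau degradation has changed.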